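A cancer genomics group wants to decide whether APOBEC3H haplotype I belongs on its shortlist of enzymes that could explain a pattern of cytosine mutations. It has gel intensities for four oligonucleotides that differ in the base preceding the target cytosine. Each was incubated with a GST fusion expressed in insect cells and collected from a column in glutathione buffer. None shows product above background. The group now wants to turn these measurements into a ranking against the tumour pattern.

All four reactions used eluted protein, and this particular fusion can emerge from glutathione resin without detectable activity. Consider what that does to the bands.

Deamination creates uracil, which glycosylase and alkali convert into a break. With background-corrected product P and intact substrate S, the converted fraction is f = P/(P + S).

At low conversion, f ≈ k × E × a × t, where k describes reactivity towards that substrate, E is enzyme concentration, a is the share of activity surviving preparation, and t is time. If a approaches zero, every lane is blank whatever k may be. These data therefore cannot rank or exclude the enzyme.

To preserve a, omit elution and storage. Wash newly loaded resin and immediately incubate equal portions with each oligonucleotide at 100 nM, suspended at 37°C for two hours, alongside E56A mutant beads. Process the supernatants as before. Because E, a and t are shared, ratios of f at low conversion give approximate preferences to compare with the tumours.

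The loss has no established size or mechanism. Check yours using protein-matched beads and eluate from one preparation.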